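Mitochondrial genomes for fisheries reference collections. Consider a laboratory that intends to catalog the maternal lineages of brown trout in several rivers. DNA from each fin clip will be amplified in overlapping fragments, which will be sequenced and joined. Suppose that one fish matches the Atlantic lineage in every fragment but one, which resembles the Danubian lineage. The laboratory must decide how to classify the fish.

Counting fragments cannot decide this. In human mtDNA, the exceptional fragment is usually wrong, yet it can be the only one from the correct sample, so reproducing it does not verify the others. Trout should not be presumed safe, and the human remedy is the place to begin. From the fish's stock DNA, with a blank, sequence the entire exceptional fragment and, as the check on the remainder, another segment that distinguishes the two lineages. If the new reads contradict the Atlantic majority, resequence the complete genome before classifying the fish.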